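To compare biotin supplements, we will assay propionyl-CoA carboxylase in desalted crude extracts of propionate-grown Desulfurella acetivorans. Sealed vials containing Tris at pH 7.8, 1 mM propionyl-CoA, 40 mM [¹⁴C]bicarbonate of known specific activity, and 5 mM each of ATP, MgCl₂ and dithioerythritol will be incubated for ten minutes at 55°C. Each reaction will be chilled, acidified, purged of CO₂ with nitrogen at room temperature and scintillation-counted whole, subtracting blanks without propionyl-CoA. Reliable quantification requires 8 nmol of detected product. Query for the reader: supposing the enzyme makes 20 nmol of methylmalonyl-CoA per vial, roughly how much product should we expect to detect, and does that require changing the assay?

Each carboxylation fixes one bicarbonate carbon, so 20 nmol of methylmalonyl-CoA initially carries 20 nmol of carbon at the supplied specific activity. Falling below 8 nmol would require more than 60% of that signal to be lost, diluted or subtracted.

Chemical loss is the first candidate. The thioester may partly hydrolyse at 55°C and mildly alkaline pH, but the resulting methylmalonate retains the label and is nonvolatile. Malonic acids can decarboxylate on strong heating in acid, whereas these samples are chilled before acidification and purged at room temperature. Counting the whole reaction also avoids extraction losses.

Onward metabolism is the stronger candidate in a crude extract of propionate-grown cells. Epimerase and mutase could convert the product to succinyl-CoA, followed by succinate. That would deplete a methylmalonyl-CoA peak in a chromatographic assay, but both compounds keep the fixed carbon in acid-stable form. Releasing it through further oxidation requires electron acceptors and cosubstrates that desalting largely removes. Reversal of the carboxylase is disfavoured by ATP and abundant bicarbonate, and nothing stated points to a separate decarboxylase fast enough to erase most of the product.

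Dilution by unlabelled carbon should be slight against 40 mM bicarbonate in sealed vials. Residual inorganic label and fixation independent of propionyl-CoA could imitate product, but both appear in the blanks and are subtracted. With endogenous substrates removed, those blanks should contain little true product to subtract by mistake. Ordinary conversion of counts to disintegrations accounts for counting efficiency.

The expected detection is close to 20 nmol, measured as acid-stable fixed carbon, or about two and a half times the quantification requirement. A loss large enough to matter is unlikely, and the assay needs no change.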